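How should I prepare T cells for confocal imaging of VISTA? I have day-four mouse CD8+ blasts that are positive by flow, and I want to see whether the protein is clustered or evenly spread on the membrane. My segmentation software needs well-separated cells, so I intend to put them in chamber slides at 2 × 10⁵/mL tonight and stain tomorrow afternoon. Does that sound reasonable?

Hold them overnight at 3 × 10⁶ live cells/mL or more, and spread them out only immediately before staining and fixation. Try 600,000 cells in 200 µL per well of a 96-well plate. Sparser mouse CD8+ blasts lose surface VISTA within a day, sometimes within hours, while dense ones keep it for three days or longer. Your plan could give you nicely separated cells with nothing to image. Keep the attachment step brief, and because that number is just one lab's estimate, run an aliquot by flow when you prepare the slides.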